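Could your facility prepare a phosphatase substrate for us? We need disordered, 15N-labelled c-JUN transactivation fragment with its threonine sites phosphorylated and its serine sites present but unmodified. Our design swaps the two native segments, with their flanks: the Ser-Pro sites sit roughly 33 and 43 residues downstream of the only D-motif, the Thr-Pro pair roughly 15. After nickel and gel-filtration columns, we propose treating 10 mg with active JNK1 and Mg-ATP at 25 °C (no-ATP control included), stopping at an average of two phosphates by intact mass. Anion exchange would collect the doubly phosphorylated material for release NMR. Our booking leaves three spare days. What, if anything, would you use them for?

Moving the Thr-Pro pair to about 15 residues from the D-motif should favour it, since docked JNK1 reaches some positions more readily than others. The serines remain accessible, however. At 33 and 43 residues on a flexible chain, they sit at about the distances where JNK phosphorylates the threonines in native c-JUN. They also bring their own flanks, and any preference for serine or for those sequences moves with them. Findings are mixed on whether that matters more than distance. The swap could therefore reverse the order of phosphorylation or merely bring the rates closer together. The threonines are also only two residues apart, so the first phosphate could alter the rate of the second.

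An average of two phosphates cannot distinguish these outcomes. Molecules carrying one phosphothreonine and one phosphoserine have the same mass as your intended product and nearly the same charge, so anion exchange may well collect them together. Release NMR would expose the mixture, but only after all 10 mg had been committed. That matters for a phosphatase substrate, because contaminating phosphoserine could be turned over at a quite different rate.

Other concerns are smaller. Two columns should give adequate purity, a disordered fragment has no fold to lose at 25 °C, and the no-ATP control will reveal degradation during incubation. None of these steps addresses site selectivity, but the 15N label lets us observe it directly on a small portion.

I would use the spare days for one pilot on about 1 mg, at the intended enzyme-to-substrate ratio, following the serine and threonine signals by serial HSQC spectra. If there is a window in which both threonines are largely modified while the serines remain mostly untouched, we would quench the main batch there and purify as planned. If the serines rise alongside the threonines, we would hold the remaining protein, because a different stopping time would not give you a clean product in useful yield. The next route would then be to ligate a synthetic phosphothreonine segment to the unmodified, labelled remainder.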